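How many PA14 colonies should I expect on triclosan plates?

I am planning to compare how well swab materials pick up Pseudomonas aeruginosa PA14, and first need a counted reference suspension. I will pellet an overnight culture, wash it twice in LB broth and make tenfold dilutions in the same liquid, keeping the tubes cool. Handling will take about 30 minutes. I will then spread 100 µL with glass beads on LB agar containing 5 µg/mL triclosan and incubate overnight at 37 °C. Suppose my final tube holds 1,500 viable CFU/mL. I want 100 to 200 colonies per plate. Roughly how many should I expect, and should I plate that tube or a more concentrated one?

Spreading 100 µL from a tube at 1,500 viable CFU/mL delivers 150 colony-forming units, so what we need to settle is whether anything makes fewer of them grow here than on plain LB agar. The only intended difference is the triclosan, and 5 µg/mL would stop many bacteria. P. aeruginosa, however, has FabV, an enoyl reductase that is insensitive to triclosan, as well as efficient efflux pumps. This resistance belongs to the whole population, so we are not selecting rare survivors. Ordinary Pseudomonas isolation agar contains five times your concentration.

Resistant cells can still plate poorly on selective agar if they arrive injured, so we should follow them from the overnight culture onward. They are pelleted, washed and diluted in LB throughout, with no osmotic shock, starvation, detergent or drying. Half an hour of cool handling is mild, and there is little in that history to damage the envelope or disable efflux. Cells that have dried on a surface could behave differently, but this reference suspension has had no such exposure.

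We should also consider errors that would affect plain and selective plates equally. LB could allow growth in the dilution tubes, but stationary-phase cells kept cool for 30 minutes will hardly divide. PA14 can clump, and washing loses some cells, yet your figure already describes colony-forming units in the final tube. Glass beads carry away only a little of the inoculum, and overnight incubation at 37 °C should give readily countable colonies.

That leaves ordinary sampling scatter. A mean of 150 has a standard deviation of about 12, so most plates should fall between 125 and 175, with pipetting adding a little spread. The preceding tenfold tube would give around 1,500 colonies, far too many to count.

Expect about 150 colonies per plate, and plate 100 µL of the 1,500 CFU/mL tube as planned. We can be very confident that this triclosan level will not appreciably reduce recovery of healthy PA14.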